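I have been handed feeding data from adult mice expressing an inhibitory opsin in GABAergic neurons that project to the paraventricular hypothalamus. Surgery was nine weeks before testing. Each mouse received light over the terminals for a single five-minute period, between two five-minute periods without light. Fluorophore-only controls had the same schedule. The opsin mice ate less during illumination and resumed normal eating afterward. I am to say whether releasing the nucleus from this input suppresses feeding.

I would be wrong to see nine weeks and hastily call this a lesion. That worry belongs to continuous disinhibition, such as adult γ2 deletion, which can kill neurons over two or three months and demands endpoint cell counts. These mice lost the input for only five minutes, and their eating recovered. I will proceed normally, subtracting each mouse's average light-off intake from its light-on intake and comparing those differences with the fluorophore controls. A larger drop in the opsin group supports the reading that silencing this input acutely suppresses feeding.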